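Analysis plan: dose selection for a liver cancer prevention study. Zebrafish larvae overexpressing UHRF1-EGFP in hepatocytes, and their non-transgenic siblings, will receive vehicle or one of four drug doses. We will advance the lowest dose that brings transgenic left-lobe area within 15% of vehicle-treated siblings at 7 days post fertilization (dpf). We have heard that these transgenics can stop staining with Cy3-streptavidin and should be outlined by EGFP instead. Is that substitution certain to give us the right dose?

No, although it is the right default. Transgenic livers can lose their Cy3 signal by 7 dpf while sibling livers keep it, most likely through a decline in specialised hepatocyte functions, including enrichment of the biotin that streptavidin binds. A dose ranking based on Cy3 could therefore confuse restored staining with restored growth. EGFP still gives an outline at that age, and the labels yield similar areas at 5 dpf. Later, however, EGFP might skip altered tissue, making an adequate dose look inadequate.

The analysis will proceed as follows.

1. Stain both genotypes together, using a subset at 5 dpf and the remainder at 7 dpf.
2. Count Cy3-negative livers at each dose and retain those larvae.
3. Measure left lobes by EGFP in transgenics and Cy3 in siblings, recording the label.
4. Compare each label with a differential interference contrast outline in every arm.
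5. Divide each transgenic mean by the vehicle-treated sibling mean.

We will apply the 15% rule to these ratios if the chosen labels follow anatomy. Otherwise, we will select the dose from anatomical areas in all groups.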